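"This gene is essential for protection," says the hasty reader, seeing that indole shields normal bacteria from an antibiotic but fails to shield a mutant. Yet the mutant may be protected at another dose, possibly because its balance between defence and stress has shifted.

Neuroscientists can be caught too. Ask whether recorded or simulated navigation cells show a clearer activity pattern, and selecting the busiest moments favours recordings, while selecting at random favours simple simulations. In both fields, identical treatment hides unequal suitability.

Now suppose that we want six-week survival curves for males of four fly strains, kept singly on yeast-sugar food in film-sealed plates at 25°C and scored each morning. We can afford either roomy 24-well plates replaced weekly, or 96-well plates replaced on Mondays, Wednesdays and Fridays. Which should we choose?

Again, unlike candidates share a setting, and those least suited to it will be underrated. Plate age is our indole dose, our selection rule. A strain that tolerates old wells poorly will seem to age quickly.

You might expect a bigger well to help by slowing drying. But the main danger appears to be condensed droplets, and larger wells bring no rescue. They may even harm older flies. Replacement every 2–3 days does improve survival in sensitive strains. So take the 96-well plates, add about 170 µL of food per well, let its surface dry before sealing, and move all four strains three times a week.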